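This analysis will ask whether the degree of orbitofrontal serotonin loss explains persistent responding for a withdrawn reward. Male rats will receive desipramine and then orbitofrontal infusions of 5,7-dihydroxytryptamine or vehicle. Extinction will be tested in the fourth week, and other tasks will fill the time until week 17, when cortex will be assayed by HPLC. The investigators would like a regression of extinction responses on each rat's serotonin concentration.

Add a separate, identically infused cohort with its own shams, collect it as extinction begins, and power lesion verification on it. Local infusions largely spare raphe cell bodies, so orbitofrontal serotonin can be roughly 80% depleted at three weeks yet recover completely by about three months. Expect week-17 values near sham. Drop the proposed regression, because those values cannot represent depletion during extinction. Compare behavior by assigned treatment, retaining rats with normal terminal serotonin. The added cohort validates the procedure, although not individual lesions. Evidence on recovery timing is thin, so later tasks need their own collection.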